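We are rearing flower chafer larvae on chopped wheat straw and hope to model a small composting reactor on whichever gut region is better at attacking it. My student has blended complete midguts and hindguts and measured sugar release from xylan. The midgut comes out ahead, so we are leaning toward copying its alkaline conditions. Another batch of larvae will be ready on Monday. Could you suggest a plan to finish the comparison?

Repeat the comparison with each region's contents separated from its wall before choosing reactor conditions. Blending counts midgut tissue enzymes that probably never meet the straw, and these can be abundant enough to change the winner.

On Monday, weigh the larvae and place each gut compartment in chilled buffer matching its luminal pH. Cut it open, along with the peritrophic membrane where present. Gently flush all straw and fluid into one tube, and put the unscraped wall in another. Disrupt and spin both. Keep the supernatants, wash the pellets with protease inhibitors, and recover bound enzyme with mild detergent.

Assay every extract at its regional pH with blanks. Scale each rate by total extract volume over assayed volume, then divide by larval mass. Combine soluble and recovered activity, add the hindgut compartments, and rank regions by their contents within each replicate.

Confirm that contents and wall together approximate intact segments from extra larvae. The evidence for reversed rankings is narrow, so your own split must decide whether the midgut keeps its lead.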